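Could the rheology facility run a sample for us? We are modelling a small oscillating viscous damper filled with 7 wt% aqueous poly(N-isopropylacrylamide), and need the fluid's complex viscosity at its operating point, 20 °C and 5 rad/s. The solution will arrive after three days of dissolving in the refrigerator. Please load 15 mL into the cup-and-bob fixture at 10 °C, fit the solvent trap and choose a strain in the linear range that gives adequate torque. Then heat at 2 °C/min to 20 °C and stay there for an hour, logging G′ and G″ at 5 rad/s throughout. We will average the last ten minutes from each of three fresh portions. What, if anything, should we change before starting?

The operating point is 20 °C, and aqueous poly(N-isopropylacrylamide) separates at around 32 °C. This sample is dissolved cold, loaded cold and warmed to about twelve degrees short of that transition. Even a small overshoot leaves ample margin, so I expect a homogeneous viscoelastic solution, without the aggregation or wall slip that demixing could bring.

The fluid in the cup will have a different history from the fluid in a working damper, having just been chilled, poured and warmed. Fifteen millilitres will lag behind a 2 °C/min ramp, but heat crosses a millimetre gap in seconds, and the bob should catch up over several minutes. The averaging starts fifty minutes after the ramp ends, which should also be ample for loading stresses to relax. Three days in the refrigerator is reasonable for dissolution, and serious unevenness would appear as scatter among the three portions.

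Evaporation could raise the concentration, but an hour near room temperature under a solvent trap should remove very little from that volume. Torque depends on the molecular weight, which I don't know, though the freedom to choose the strain should cover it. Instrument inertia is usually manageable at 5 rad/s. If the solution is mostly viscous, G′ may be noisy, but it will then contribute little to the magnitude of the complex viscosity, which is the root sum of squares of the moduli divided by the angular frequency.

The damper might also impose larger strains than the rheometer does. That bears on how far a linear model can be pushed, but complex viscosity is the quantity requested, and the measurement matches both the stated temperature and frequency. Nothing here gives me a reason to broaden the job.

I would run the protocol unchanged. As the one check, I would look at the traces already being logged to confirm that the moduli have levelled off before averaging the final ten minutes. I am confident this will give a sound value at 20 °C and 5 rad/s, with the spread among portions serving as its repeatability.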